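Dear student,

When an uptake blocker raises the DNA inside a cell population, a hasty reader concludes that it blocked nothing. Yet it may have inhibited the rare cells that really import DNA, while leakage into the rest, probably through damaged membranes, swamped the decrease.

Similarly, an additive can leave bacterial growth looking normal. The measured rate depends on both maximal speed and apparent affinity for food, and one can rise as the other falls. In both cases, one number conceals contributions that disagree. Now to your project.

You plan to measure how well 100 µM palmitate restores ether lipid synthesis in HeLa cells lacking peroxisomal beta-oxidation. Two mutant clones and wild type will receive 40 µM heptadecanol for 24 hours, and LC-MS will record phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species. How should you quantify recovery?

Your peaks also invite a total, in which unresponsive parts would muffle responsive ones. The two head groups correspond to those two kinds of cell. Palmitate almost fully restores the mutant's ether PE labeling, leaves its ether PC unchanged, and markedly lowers wild-type ether PC, for unsettled reasons. A sum would understate the fold recovery while lowering your reference.

Keep the classes apart. Judge rescue by PE(O-39:7), and report PC(O-37:4) as a secondary readout. Normalize each to its class standard and protein, and subtract matched samples without heptadecanol. Then measure the rise in each mutant's own PE marker, and compare its level with both untreated and supplemented wild type.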